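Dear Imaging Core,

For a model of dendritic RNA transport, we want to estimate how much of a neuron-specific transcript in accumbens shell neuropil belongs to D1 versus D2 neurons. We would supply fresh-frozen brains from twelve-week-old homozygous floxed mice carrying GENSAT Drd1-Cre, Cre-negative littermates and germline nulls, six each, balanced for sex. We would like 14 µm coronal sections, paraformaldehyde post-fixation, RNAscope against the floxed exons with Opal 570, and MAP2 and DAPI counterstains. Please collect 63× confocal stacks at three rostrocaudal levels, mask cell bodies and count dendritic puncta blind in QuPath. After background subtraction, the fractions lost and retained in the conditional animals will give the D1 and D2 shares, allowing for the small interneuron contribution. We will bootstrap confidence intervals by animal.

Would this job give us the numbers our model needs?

Let us follow what each step does to the tissue before we turn puncta into shares. Paraformaldehyde adds autofluorescence, and lipofuscin can resemble Opal 570 spots, but the mice are young and the germline nulls measure that background. Probing the floxed exons means that truncated transcripts should not count as retained signal. Incoming axons could carry the RNA, although confocal counting within MAP2 profiles limits their contribution. The protease that admits the probes can also digest MAP2, but serious damage would be obvious during ordinary staining setup.

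Cre needs more thought, because we are treating it as a label for adult D1 neurons when it permanently deletes the gene wherever it has ever been active. Brief developmental expression in future D2 neurons would move their RNA into our D1 share. Conversely, a BAC transgene can miss some D1 neurons, with coverage depending on founder line and region, and their RNA would be credited to D2. The shell also contains cells expressing both receptors. Neither Cre-negative littermates nor nulls tell us which cells recombined, and masking the cell bodies discards the evidence.

Suppose, for illustration, that the true split is even and Cre reaches four fifths of D1 neurons. We would report 40:60, possibly with tight confidence intervals. Deletion also removes the protein, so compensation in the remaining neurons is possible, although nothing given specifically suggests it.

The job therefore risks measuring recombined versus unrecombined shares, and I am fairly confident that we cannot yet equate those with D1 and D2. I would add one precaution before the full run: hybridize shell sections from conditional animals and littermates for the floxed exons together with Drd1 and Adora2a, and score the cell bodies at all three levels. If the target disappears from nearly all D1 cells and stays at control levels in D2 cells, we can reasonably use the subtraction. Otherwise, those fractions should not enter the model as cell-type shares.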